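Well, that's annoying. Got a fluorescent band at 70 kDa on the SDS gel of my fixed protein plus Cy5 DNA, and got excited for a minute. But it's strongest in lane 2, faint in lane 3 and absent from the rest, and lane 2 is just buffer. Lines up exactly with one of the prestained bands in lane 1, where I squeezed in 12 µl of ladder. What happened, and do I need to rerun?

Almost certainly the ladder spilled over. Many prestained marker dyes fluoresce strongly in the Cy5 channel, so a trace too faint to see by eye can give a convincing band. Mine matches a marker, fades with distance from lane 1 and peaks in a lane with no sample. The 12 µl probably overflowed during loading, with only the brightest marker showing up. Turning up the contrast may reveal the others in lane 2.

I don't need a rerun to explain the band, only if lane 3 matters or I want another try at the missing complex. First I'll rescan at higher gain with lanes 1 to 3 outside the scan area, then stain with Coomassie, in that order because Coomassie also fluoresces in the far red. If there's still no complex, these are the possibilities, likeliest first:

1. The DNA came off in SDS. Crosslinked protein bands with all the Cy5 near the dye front would fit, since aldehydes, especially glutaraldehyde, link protein to protein much better than to duplex DNA. Glutaraldehyde-fixed p53 can still carry a short duplex through SDS, so I'd try an unheated sample on a cold gel to see whether my protein does too. Failing that, an amino-modified oligo would give the fixative something to catch. With formaldehyde, I should also skip boiling, which reverses the links.

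2. The fixation failed. Seeing only monomer from a protein that should oligomerise would point here. I'd use fresh fixative in HEPES or phosphate, keeping Tris and glycine for the quench.

3. The protein wasn't binding. Running some unfixed reaction on a native gel tests this, and if there's no shift I'd raise the protein and lower the salt. That gel is also my fallback if the complex won't survive SDS.

Next time I'll load about 1 µl of ladder diluted in sample buffer, leave a buffer lane beside it, and include DNA-only and unfixed controls. I'll also stop while the free DNA is still on the gel, so I can see that the label is working.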